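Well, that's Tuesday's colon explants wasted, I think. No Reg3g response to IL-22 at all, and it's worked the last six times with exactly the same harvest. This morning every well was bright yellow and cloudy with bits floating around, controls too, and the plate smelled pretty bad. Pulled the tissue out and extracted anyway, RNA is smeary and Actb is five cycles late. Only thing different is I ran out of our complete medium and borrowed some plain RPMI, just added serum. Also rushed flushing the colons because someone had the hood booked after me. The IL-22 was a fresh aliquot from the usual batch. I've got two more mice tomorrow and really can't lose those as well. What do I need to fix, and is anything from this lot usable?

That's almost certainly bacterial overgrowth, and I'd write this lot off. The plain RPMI presumably lacked your usual antibiotics, and the rushed flush left more bacteria behind. Smeary RNA and Actb five cycles late mean the missing Reg3g response is uninterpretable, so there's no reason to blame the IL-22.

For tomorrow:

- Make up your complete medium today, checking every supplement against the recipe. Typical cover is 100 U/mL penicillin and 100 µg/mL streptomycin, often with 50 µg/mL gentamicin, but stick with what worked before.
- Flush with cold PBS until clear, open the colons lengthwise, and wash three to five times in cold PBS with antibiotics, using a fresh tube each time. Book extra hood time, or do the initial cleaning at the bench with the tissue kept cold.
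- Use fresh medium and a fresh serum aliquot, since a contaminated bottle is the other possibility. Incubate some of Tuesday's leftover medium without tissue overnight. If it clouds, the medium was contaminated, and if it stays clear, the tissue was the likely source.
- Disinfect and discard the plate, clean the incubator shelf, and check neighbouring cultures and the water tray.

If you can spare the tissue, collect one control and IL-22 pair at about six hours as insurance, though induction may be smaller. At the usual harvest, check that the medium is clear and look under the microscope for bacteria before extracting.

If you can't get antibiotics by tomorrow, postpone the mice. If their date is fixed, borrow pen/strep today, as almost any tissue culture lab will have it.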